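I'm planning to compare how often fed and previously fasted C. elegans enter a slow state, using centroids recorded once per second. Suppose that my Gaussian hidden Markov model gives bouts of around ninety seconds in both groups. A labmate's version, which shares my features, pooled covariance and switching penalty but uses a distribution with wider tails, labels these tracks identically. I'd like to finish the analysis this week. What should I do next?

Count entries into the slow state straight from your Gaussian labels. Student's t emissions are called for when Gaussians chop a track into states of a few seconds, as bench experience leads one to expect for worms filmed at this rate. Your bouts are sustained, and your labmate's otherwise identical model returns the same labels, so Gaussians are adequate here. Divide each worm's number of entries by the time it spent outside the slow state, and compare those rates between the fed and fasted groups.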